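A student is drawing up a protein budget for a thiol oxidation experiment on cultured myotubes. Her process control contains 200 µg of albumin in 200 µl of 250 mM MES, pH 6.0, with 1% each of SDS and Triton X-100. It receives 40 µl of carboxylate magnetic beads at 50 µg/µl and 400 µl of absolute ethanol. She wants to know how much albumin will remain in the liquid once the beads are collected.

The usual argument predicts heavy loss from like charges and albumin's ethanol tolerance, but it overlooks denaturation and the changed solvent. SDS unfolds albumin, and ethanol reaches 400/640, or about 63%, probably weakening detergent binding and aggregating protein onto the beads. This capture, called SP3, normally exceeds 90% in her buffer.

Whatever escapes occupies 640 µl, so at concentration C the unbound fraction is f = C × 640 µl / 200 µg. Expecting f below 0.1 puts C below about 0.03 µg/µl. She should verify this with matrix-matched standards and bind her lysates without raising their pH.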